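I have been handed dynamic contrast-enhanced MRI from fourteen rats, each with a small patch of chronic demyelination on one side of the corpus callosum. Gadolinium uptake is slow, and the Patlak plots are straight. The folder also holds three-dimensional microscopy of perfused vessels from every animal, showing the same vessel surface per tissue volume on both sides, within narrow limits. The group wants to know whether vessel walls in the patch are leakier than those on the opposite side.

My first question is what else could raise the slope. It approximates PS, permeability multiplied by vessel surface area, so it misleads when regions contain different amounts of vessel wall. With surface unknown, I would report plasma volume (vp) and give the contrast with and without vp as a covariate. Even then, a vanishing difference would not exclude leakier walls, because fewer, wider vessels hold more plasma per unit surface.

Here, though, the microscopy measured surface directly, and the two sides match. Labs disagree about how vascular measures change in lesions, so I would not have assumed that, but it has been checked in these very animals. The ratio of slopes therefore estimates the ratio of permeabilities, and adjusting for a noisy stand-in for surface would add nothing.

I will go ahead with the usual paired comparison. I will exclude ventricular fluid from the masks, fit each side's averaged concentration curve, and report the mean within-rat difference with its confidence interval. A clearly higher slope in the patch can reasonably be read as leakier walls.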